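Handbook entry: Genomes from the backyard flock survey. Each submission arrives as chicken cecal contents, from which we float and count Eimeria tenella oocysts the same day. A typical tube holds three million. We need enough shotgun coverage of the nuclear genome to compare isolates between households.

Freshly cleaned oocysts can yield almost entirely foreign DNA, which probably decays during storage.

1. Agitate them in 2% potassium dichromate at about 21°C for five weeks, because nuclear coverage can rise dozens of times.
2. Do not extract or freeze when sporulation ends, because most of the gain comes later. Organellar reads remain minor.
3. Track parasite nuclear copies per nanogram by weekly qPCR, because this timing rests on limited evidence.
4. Once that value levels off, wash, bead-beat and extract, since further waiting should add little.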